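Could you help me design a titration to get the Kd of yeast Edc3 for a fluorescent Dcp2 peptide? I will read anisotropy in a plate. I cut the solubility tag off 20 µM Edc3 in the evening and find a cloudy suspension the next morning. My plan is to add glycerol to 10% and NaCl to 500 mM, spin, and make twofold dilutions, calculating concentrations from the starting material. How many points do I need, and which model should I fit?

Fix the stock first, because your fit depends on knowing the soluble Edc3 concentration. Neither glycerol nor salt reliably dissolves Edc3 condensates. Spinning them out would leave less protein than you calculate and make binding look too weak. Modest dilution will not rescue this, as Edc3 condenses even below 1 µM.

1. Replace the overnight wait with small same-day digests. Arginine dissolves these condensates, and it takes less after an hour than after a day.
2. Inside that first hour, test pH-matched arginine at 0, 50, 100, 250, 500 and 750 mM, keeping Edc3 equal.
3. Image, spin, and calculate the ratio of supernatant to unspun Edc3 from equal gel loadings. Yield is not guaranteed, so pick the lowest dose that actually approaches full recovery.
4. Prepare fresh stock at that dose and measure its cleaved Edc3 concentration.
5. Titrate about twelve points at constant arginine, checking the highest for droplets. Fit a single-site model, using the quadratic form if peptide concentration approaches Kd.

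Arginine may alter affinity, so repeat at another droplet-free level and compare with never-condensed protein.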